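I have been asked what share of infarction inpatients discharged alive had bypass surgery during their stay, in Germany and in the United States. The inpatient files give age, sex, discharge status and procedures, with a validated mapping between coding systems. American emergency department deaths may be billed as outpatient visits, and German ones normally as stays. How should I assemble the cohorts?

Different procedure codes would be most people's concern, but the mapping covers that. I notice instead that the two files admit different patients. Such a filter distorts a result when it removes people who belong in the calculation. In mortality comparisons it does, because the absent American deaths make Germany's fuller recording look like worse care.

Those deaths are presumably absent here too. But my question concerns people discharged alive, and someone who dies in the emergency department belongs in neither my numerator nor my denominator, however the death is billed.

I will use the inpatient files as they are, select infarction stays ending in live discharge, and divide those with bypass surgery by the total. Then I will standardize by age and sex and report the shares among survivors.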